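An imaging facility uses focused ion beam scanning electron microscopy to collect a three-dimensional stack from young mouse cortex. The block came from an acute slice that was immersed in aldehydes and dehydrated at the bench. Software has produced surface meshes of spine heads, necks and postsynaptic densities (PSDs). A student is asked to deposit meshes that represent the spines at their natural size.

Most people would first adjust the voxel size. Why is that inadequate?

It enlarges every structure together. Immersion fixation followed by ordinary dehydration can leave heads far smaller than high-pressure freezing does, with PSDs unaffected. Restoring heads through voxel size would make PSD areas about 1.5 times too large. Imaging in three dimensions cannot undo changes already in the block.

How should the student treat each mesh?

As a first estimate, she should expand each head by 1.22 along every axis, which multiplies its membrane area by 1.49 and its volume by about 1.81. Each PSD must retain its original area. Necks must not receive the head factor, because they may actually be thinner in frozen tissue.

How can she tell whether these numbers suit her samples?

Reports conflict, and the numbers derive from two-dimensional profiles, so she needs a local reference. She should prepare fixed and high-pressure-frozen tissue from shared animals, image both alike and fit head and PSD factors independently. If scaling aligns small heads but misses large ones, a single head factor is insufficient.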